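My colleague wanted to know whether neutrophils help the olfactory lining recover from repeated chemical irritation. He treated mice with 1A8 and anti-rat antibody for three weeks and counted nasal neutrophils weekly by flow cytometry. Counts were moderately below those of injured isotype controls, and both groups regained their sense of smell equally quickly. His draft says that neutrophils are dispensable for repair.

The claim is premature. This regimen may remove nasal Siglec-F+ neutrophils while leaving many Siglec-F− neutrophils, which could still support repair. Reports are few and conflicting, so he should check his own samples. He needs to split extravascular CD11b+ intracellular-Ly6G+ cells by Siglec-F and report both counts for every week. Each subset's depletion is 100 × (1 − mean treated count / that week's mean control count), given with a confidence interval. Normal recovery cannot exclude a role for any subset that remained.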